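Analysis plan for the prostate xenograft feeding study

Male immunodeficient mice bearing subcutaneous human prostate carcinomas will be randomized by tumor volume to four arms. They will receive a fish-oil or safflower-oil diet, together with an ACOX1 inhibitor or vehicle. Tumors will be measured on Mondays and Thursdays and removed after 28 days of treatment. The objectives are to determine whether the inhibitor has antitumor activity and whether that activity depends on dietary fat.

Efficacy will be judged primarily from non-necrotic, pan-keratin-positive cancer cells across whole sections. Volume and weight will be secondary because, on fish oil, ACOX1 inhibition can deplete cancer cells while fluid, necrosis and possibly stroma maintain bulk.

Each tumor will be weighed, bisected, drained uniformly and reweighed. At least three evenly spaced levels will be stained for pan-keratin, vimentin and nuclei, with adjacent H&E defining necrosis. A blinded analyst will apply fixed thresholds to complete scans, scoring only keratin-positive cells with intact nuclei outside necrotic regions.

Viable fraction will equal viable cancer-cell area divided by total tissue area, including necrosis and stroma and excluding skin, tears and cavities. Burden per mouse will equal that fraction times drained weight, and both components will be reported. Log burden will be modeled on diet, drug and their interaction, with drug-versus-vehicle contrasts within diets.

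Scoring will be verified manually and tissue loss tabulated in each arm. Because the size of the caliper bias is not established, discrepancies will be checked against fluid, necrosis and stroma.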